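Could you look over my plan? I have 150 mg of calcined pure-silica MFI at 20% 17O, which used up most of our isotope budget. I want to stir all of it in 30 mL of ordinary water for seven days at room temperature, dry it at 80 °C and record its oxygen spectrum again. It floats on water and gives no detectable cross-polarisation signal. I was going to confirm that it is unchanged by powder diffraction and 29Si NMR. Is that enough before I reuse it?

No, because both checks can look normal after much of the label has gone. Traces of water enter even these hydrophobic pores and swap oxygen with the framework within hours. Expect to lose about a third in your week, leaving around 13% 17O and needing over twice the scans.

Keep the labelled batch dry and soak unlabelled MFI if that answers your question. Otherwise, test a portion first, since my estimate is inferred from uptake in very few preparations.

1. Stir 20 mg in 4 mL of water for the full seven days and dry it at 80 °C. A one-day test will not scale linearly.
2. Record short-flip-angle 17O MAS spectra of this and untreated powder, normalised by mass and scans. Allow several percentage points of uncertainty.
3. Multiply the intensity ratio by 20% to obtain x. The exchanged fraction is f = (x − 20)/(0.04 − 20), with x in percent.
4. Confirm framework label by triple-quantum MAS, and multiply future scan counts by 1/(1 − f)².

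Use diffraction and 29Si NMR to assess damage separately.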